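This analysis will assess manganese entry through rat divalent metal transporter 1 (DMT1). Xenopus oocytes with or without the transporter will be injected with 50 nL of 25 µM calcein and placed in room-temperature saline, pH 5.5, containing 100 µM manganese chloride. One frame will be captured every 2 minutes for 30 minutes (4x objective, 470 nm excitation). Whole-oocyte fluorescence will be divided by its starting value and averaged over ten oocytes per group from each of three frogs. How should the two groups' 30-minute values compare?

Let's start with what the camera sees, which is calcein in the outer cytoplasm. Manganese binds calcein and quenches it, so entry should make an oocyte dimmer. We inject 1.25 pmol into roughly 1 µL, giving a little over 1 µM dye. DMT1 carries manganese well, pH 5.5 supplies its proton gradient, and 100 µM should be near saturation. Even a metal current of 10 nA would deliver roughly 90 pmol in 30 minutes, so we have room for much of it to bind elsewhere and still quench the dye.

Now suppose no manganese entered. Could illumination alone give us the same fall? We take only 16 frames through a 4x objective, so with the shutter closed between them we have seconds of fairly weak light in total. Bleaching would have to remove most of the signal to hide the response, whereas a few percent is more plausible. It also acts on both groups, so it would lower the two traces together without creating a gap.

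We should also consider something specific to the transporter: DMT1 brings in protons, and acid can dim calcein. However, calcein fluorescence changes little near cytoplasmic pH, and this large, buffered cell would have to acidify to roughly 6.5 or below for much effect. A shift of a few tenths is more likely. Without manganese entry, then, we would see two similar, nearly flat traces, and DMT1 oocytes at pH 5.5 without metal would show that baseline directly.

So we expect the DMT1 group to have the clearly lower 30-minute value, after a progressive decline of roughly tens of percent, depending on expression. Oocytes without the transporter should stay near 1, with slight loss from bleaching, leakage and native uptake. We can read the gap as DMT1-mediated manganese entry.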